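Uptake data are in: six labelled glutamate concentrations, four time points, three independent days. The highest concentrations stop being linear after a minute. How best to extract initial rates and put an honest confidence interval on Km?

I'd estimate a rate for each concentration on each day, fit Km separately for each day, and calculate the interval from those three values, since days are your independent replicates.

- Subtract background from a matched transporter-free control, if you have one, and convert counts to amount per unit protein or cells using each concentration's specific activity.
- Where uptake is linear, fit a line through all four points. Leave the intercept free unless you have subtracted a true zero-time blank, because binding adds an offset.
- Where it bends, fit y = b + A(1 − exp(−kt)), whose initial rate is A times k. Fix b from blanks if possible, since four points barely support three parameters. A straight line through the bend would underestimate both Vmax and Km.
- Cross-check against slopes from the first minute alone, which are preferable if you have three points there. If you have only one, repeat the top concentrations at about 10, 20, 30 and 45 seconds.
- Fit v = Vmax × S/(Km + S) by nonlinear regression, using relative weighting if scatter grows with rate. Avoid reciprocal plots, which distort the errors.

Take the natural log of each day's Km, calculate the mean ± 4.30 × SD/√3, and exponentiate. That gives a geometric mean and 95% interval, with 4.30 being the t value for two degrees of freedom. Report the three individual values too. The interval may be wide, but treating all 72 points as independent would overstate your precision, and three days are too few to bootstrap.

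If single days fit poorly, fit all 18 rates with a shared Km and a separate Vmax per day. Use a profile likelihood interval, and state that it assumes Km is constant across days.

Finally, check that less than about 10% of the glutamate was consumed at the lowest concentrations, and that your range spans roughly 0.2 to 5 times Km. If rates aren't approaching saturation, adding higher concentrations will help more than another replicate.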